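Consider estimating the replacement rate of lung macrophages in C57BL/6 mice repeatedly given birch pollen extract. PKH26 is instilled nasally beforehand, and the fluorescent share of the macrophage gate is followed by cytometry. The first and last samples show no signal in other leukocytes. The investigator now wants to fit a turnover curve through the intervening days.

Fluorescence marks whichever cell currently holds the dye. During challenge, dendritic cells may acquire it briefly, perhaps by engulfment, although monocytes and granulocytes remain unlabeled. If misgated, they make replacement look slower, and clean samples at either end cannot reveal this.

It follows that you must sample pollen-exposed mice during peak turnover, preferably twice. Gate CD68-low dendritic cells separately, compare their labeled number and share with saline and dye-free exposed controls, and fit without them. Start each compartment, including the interstitial one, from its measured labeling. This extrapolates from mite allergy, so quantify uptake yourself.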